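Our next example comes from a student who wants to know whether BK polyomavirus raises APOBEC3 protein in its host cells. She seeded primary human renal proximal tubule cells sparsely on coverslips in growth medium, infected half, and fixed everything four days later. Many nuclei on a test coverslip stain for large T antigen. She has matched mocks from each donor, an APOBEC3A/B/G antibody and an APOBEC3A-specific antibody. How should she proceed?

You may remember that an early harvest misleads in quiescent, differentiated urothelium. There, viral proteins can be widespread at two weeks with hardly any APOBEC3, and we wait until about day 21, when the signal surrounds cells being extruded. But look at what is on her coverslips. These are dividing kidney cells, in which infection advances over days, and there is no resting, layered epithelium. Day four is an ordinary time to look, and waiting three weeks could cost her much of the culture. She should stain what she has.

First, she permeabilises and blocks the infected and mock coverslips together. She co-labels large T antigen with each APOBEC3 antibody on separate coverslips and adds a nuclear stain. Alongside them she runs cells known to express the targets, as well as a control without primary antibody.

Second, she sets an exposure that avoids saturation and keeps it constant for each antibody. She picks her fields in the nuclear channel, so that bright APOBEC3 staining cannot sway her choice.

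Third, she outlines the nuclei and surrounding cytoplasm, measures APOBEC3 intensity in each, and subtracts background. She classifies cells as positive or negative for T antigen, using the mocks to set the threshold.

Fourth, she compares both classes with the same donor's mock. She summarises the differences by donor, because cells sharing a coverslip are not independent replicates.

Finally, she reads the two antibodies together. A rise with the specific antibody supports APOBEC3A induction. A rise with only the broad one suggests APOBEC3B, although she would need a specific assay to prove it.

If her controls work, she can report what she sees, whether an increase or no detectable change, as the result for these cells at day four.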